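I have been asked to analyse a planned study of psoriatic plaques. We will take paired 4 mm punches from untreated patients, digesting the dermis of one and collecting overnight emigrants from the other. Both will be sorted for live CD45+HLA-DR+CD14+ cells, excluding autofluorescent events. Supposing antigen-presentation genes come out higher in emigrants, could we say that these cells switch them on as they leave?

Keeping the gate constant doesn't guarantee that the same cells arrive at it. If a different portion of something comes into view on the second occasion, I will record a change even though each portion is as it was.

The same thing can happen when imaging the brains of young minipigs. The skull grows and shifts relative to the brain, so labelled cortex at the outer edge of an opening ends up under bone, and the label seems to have failed.

My opening is the culture medium, and anything that stays in the punch is out of sight. If poor antigen presenters stay, the emigrants' average rises, and I would credit induction for what was merely enrichment.

In healthy dermis, CD14+CD1c− macrophages can stay put while CD14+CD1c+ dendritic cells crawl out. Not every lab finds this, and inflamed skin may differ, so I can't yet make the claim. I'll first digest some punches after culture and compare their CD1c profile with that of their emigrants. I'll also culture each freshly sorted subset for 24 hours to see whether negatives acquire CD1c. If the subsets hold steady and the negatives stay behind, we will sort CD14+CD1c+ cells from both punches and look for induction within that population.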